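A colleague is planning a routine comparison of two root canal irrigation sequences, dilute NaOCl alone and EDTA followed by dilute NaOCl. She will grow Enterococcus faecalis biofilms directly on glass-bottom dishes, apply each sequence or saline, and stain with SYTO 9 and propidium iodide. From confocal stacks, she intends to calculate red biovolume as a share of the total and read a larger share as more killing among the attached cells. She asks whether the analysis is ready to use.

The analysis suits this experiment. These irrigants cause a scoring problem in tooth specimens, where dentin exposed to NaOCl and EDTA turns red after staining whether or not it holds bacteria. That signal belongs to the dentin. Her biofilms grow directly on glass, so there is no tooth matrix to retain dye, autofluoresce or supply native nucleic acids. She can follow her ordinary procedure.

First, she should seed all dishes in a run from the same culture, grow them for the same period and allocate them randomly to the two sequences and saline. Repeating the run with independent cultures provides the biological replicates.

Next, she should apply the solutions at fixed volumes and contact times, rinsing between EDTA and NaOCl. Sodium thiosulfate stops the hypochlorite at the intended time, and a gentle wash clears the dishes for staining.

She should then add the two dyes as the manufacturer directs, incubate in darkness and acquire stacks through the full biofilm thickness. Fields should be chosen by position, with one set of microscope settings for all groups.

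For scoring, she should segment both channels with her standard thresholds and divide red biovolume by total stained biovolume. This gives the proportion of attached biofilm with compromised membranes, the conventional measure of killing in this assay.

Finally, she should average the fields for each dish and compare treatments across the independent runs, reporting the differences and their confidence intervals.

The plan is approved as written. She should use the red share directly and report the sequence with the higher value as killing more of the attached cells.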